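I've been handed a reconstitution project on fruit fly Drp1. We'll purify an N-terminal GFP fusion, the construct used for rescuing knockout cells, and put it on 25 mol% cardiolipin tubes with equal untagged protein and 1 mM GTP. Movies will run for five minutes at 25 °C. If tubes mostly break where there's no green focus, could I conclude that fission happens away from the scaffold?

That inference treats a lack of label as a lack of protein, although half my protein is invisible by design. If a tag keeps its bearer out of an assembly, the untagged supply can assemble and act unseen. A dark break could thus lie directly beneath an untagged scaffold, and I'd have invented action at a distance.

Rescue doesn't exclude this, since cells have adaptors that may help a weak fusion along. Human N-terminal GFP-Drp1 rescues knockouts, yet can lose both binding and lipid stimulation when purified. Other labs find that it binds, and nobody knows why they differ. For the fly protein, I'll have to find out.

The fusion goes onto tubes by itself for ten minutes, followed by a wash, and should stay bound. I'll also measure its GTPase rate next to wild type, using 1 µM protein and 1 mM GTP, with and without 100 µM lipid as 25% cardiolipin liposomes. If it doesn't bind, or lacks wild type's response to lipid, I'll try C-terminal mEGFP, which can work 1:1 for human Drp1, checking solubility and repeating both assays before interpreting dark breaks.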